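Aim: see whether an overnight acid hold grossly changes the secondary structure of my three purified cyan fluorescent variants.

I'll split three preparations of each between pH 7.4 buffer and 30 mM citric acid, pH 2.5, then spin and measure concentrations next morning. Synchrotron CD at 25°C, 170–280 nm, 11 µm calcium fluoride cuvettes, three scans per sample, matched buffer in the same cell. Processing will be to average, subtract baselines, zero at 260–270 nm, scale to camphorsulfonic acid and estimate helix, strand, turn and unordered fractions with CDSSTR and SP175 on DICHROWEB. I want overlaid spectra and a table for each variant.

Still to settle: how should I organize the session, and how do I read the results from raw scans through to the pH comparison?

Your camphorsulfonic acid scaling is shared across the comparison, but concentration errors may not be. Acid alters the chromophore's visible absorbance, so measure A280 on identically denatured aliquots. Record recovery after spinning, since CD describes only what remains soluble.

Citrate absorbs in the far UV, but 30 mM over 11 µm contributes little. Algorithm choice could shift fractions by roughly several percentage points, more for unfolded protein, but cannot create a change in the spectra themselves. Neither should obscure gross unfolding.

Go ahead, using roughly 5–10 mg/mL protein and confirming the final sample pH. Run the standard first, then each preparation's pair consecutively in the same cell and orientation, alternating pH order, with buffer before each sample. Check the three scans for drift and discard wavelengths where detector voltage exceeds the beamline limit. Average, subtract, zero, calibrate and convert to mean residue delta epsilon. Fit a common range, down to 175 nm at most for SP175, and tabulate fractions, paired differences, fit residuals and recovery.

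Read the overlays first. Losing the positive band near 195 nm and the minimum near 217 nm, while gaining a minimum near 200 nm, indicates unfolding. Pure rescaling suggests concentration or pathlength error. Agreement within preparation scatter means no gross change.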